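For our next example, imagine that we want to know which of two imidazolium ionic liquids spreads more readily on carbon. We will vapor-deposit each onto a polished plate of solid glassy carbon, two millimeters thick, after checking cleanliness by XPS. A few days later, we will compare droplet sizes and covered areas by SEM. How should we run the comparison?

Give both plates the same dose, because the amount deposited changes how droplets form. Keep the polishing and the delay before imaging alike too. Now, with thin evaporated carbon over indium tin oxide, we would also check for exposed support, since SEM gives qualitative evidence that such coatings can open under these liquids. Our plates, though, are carbon all the way through, with no different material underneath to uncover. We need no bare-support control. Measure several fields per plate and interpret the difference as wetting on glassy carbon.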